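A night in darkness can leave a leaf cell's tagged membrane protein adrift in the chloroplast's fluid. Insertion probably needs the proton gradient that light supplies. Looking only that morning, I'd take a stopover for its destination.

My other reading concerns cultured locust neurons, which take up several calcium dyes only to stow them in compartments or pump them out. The faint responses resemble sickness. The shared pattern is a usable molecule in the wrong place.

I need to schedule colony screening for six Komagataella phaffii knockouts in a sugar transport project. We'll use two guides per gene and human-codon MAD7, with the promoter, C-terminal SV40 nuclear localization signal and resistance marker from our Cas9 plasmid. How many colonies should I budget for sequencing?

Any estimate assumes that the tool reaches its compartment, and misplaced tools underperform however abundant they are. MAD7 needs the nucleus as the dye needs the cytosol. With SV40 it edits poorly, whether because too little arrives or because an excess is toxic, so a small, empty screen could make dispensable genes look essential.

A 95% chance of one hit takes ln(0.05)/ln(1−p) colonies at disruption frequency p. That's 74 at the roughly 4% expected with SV40, but four at the roughly 60% attainable with the host's Set7 signal. Those rates apply to GUT1, and mine may be lower.

I'll therefore first cross both C-terminal signals with several coding sequences at GUT1, scoring 40–70 colonies each. Host recoding is no shortcut, as it can abolish editing. Then I'll pilot the winner on two of my genes and budget from those frequencies.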